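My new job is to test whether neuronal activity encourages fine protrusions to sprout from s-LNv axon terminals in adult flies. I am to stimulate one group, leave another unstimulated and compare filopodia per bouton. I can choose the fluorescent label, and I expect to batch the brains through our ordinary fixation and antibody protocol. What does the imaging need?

Staining could leave me with handsome arbors and far fewer visible filopodia, and a cytoplasmic label can miss them even alive. I need a membrane reporter, imaged immediately in unfixed brains in saline, with equal delays for both groups.

First I'll score the same terminals blind while live, after fixation and after detergent staining, beside time-matched saline controls. If those controls gain filopodia, I'll suspect dissection and address that before interpreting sprouting. If fixation alone retains the counts, I can fix without detergent. Otherwise, I'll image every brain fresh.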